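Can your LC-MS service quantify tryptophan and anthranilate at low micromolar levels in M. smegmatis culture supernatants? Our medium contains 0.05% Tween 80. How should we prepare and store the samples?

I'm an AI assistant and don't run an LC-MS service, so your facility will need to confirm its limits, but both compounds are readily measured at low micromolar levels by targeted LC-MS/MS. A typical method uses a C18 column, a water and acetonitrile gradient with 0.1% formic acid, and positive electrospray, monitoring m/z 205 to 188 for tryptophan and 138 to 120 for anthranilate.

Tell the facility about the Tween before growing your samples, because it suppresses ionisation and contaminates columns and sources, and some facilities refuse it. Protein precipitation and spin filters won't reliably remove it. Mixed-mode cation exchange extraction is a good option: load acidified sample, wash with dilute acid and then methanol, and elute with ammonia in methanol, checking anthranilate recovery in particular. Alternatively, grow the final cultures without detergent and normalise to dry weight or protein, since clumping spoils OD readings. Tyloxapol causes similar MS problems.

To collect samples, record the OD, chill 1 ml of culture and promptly spin at about 10,000 g for five minutes at 4 °C. Pass the supernatant through a low-binding 0.22 µm filter and freeze 200 µl aliquots at −80 °C. Protect them from light, avoid repeated thawing and ship on dry ice. Leave them unacidified unless the facility asks otherwise.

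Send at least three biological replicates, plus about 10 ml of uninoculated medium for blanks and matrix-matched standards. Ask for isotope-labelled internal standards, such as tryptophan-d5 and labelled anthranilate, to be added before cleanup, and for calibration over roughly 0.1 to 50 µM. Use a defined medium if possible, since tryptone and yeast extract contribute substantial tryptophan, and mention any ADC or OADC because the albumin needs removing. Run one spiked and one unspiked supernatant before committing the full set.

If the facility won't accept Tween, HPLC with fluorescence detection is a good fallback, as both compounds fluoresce naturally and the method tolerates detergent much better.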